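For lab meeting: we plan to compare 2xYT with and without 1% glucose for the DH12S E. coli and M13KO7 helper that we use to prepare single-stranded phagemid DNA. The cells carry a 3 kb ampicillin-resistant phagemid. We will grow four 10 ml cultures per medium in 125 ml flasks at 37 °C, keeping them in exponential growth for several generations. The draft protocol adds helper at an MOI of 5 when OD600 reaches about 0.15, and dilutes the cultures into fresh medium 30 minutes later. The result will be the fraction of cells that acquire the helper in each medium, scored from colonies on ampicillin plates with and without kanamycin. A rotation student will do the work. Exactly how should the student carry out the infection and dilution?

The colony ratio should reflect helper acquisition during the same exposure in both media, so the question is what else glucose could change.

Glucose may alter growth rate, which would put cultures at different densities if all were infected together. Infecting each at its own OD600 of 0.15 largely removes this problem. Cells per OD unit may also differ, but with phage in excess, the chance of infection depends mainly on phage concentration and time. Any effect on F pili is part of the effect being sought.

Saturation could hide a difference, since complete adsorption at an MOI of 5 would leave only e⁻⁵, or 0.7%, uninfected. Adsorption is often incomplete, however, and equally high infection would still answer the practical question.

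The interval before plating is harder to dismiss. Infected cells grow more slowly and release new phage, so outgrowth could shift the ratio differently in each medium. Conversely, recently infected cells may not yet express kanamycin resistance. Thirty minutes should suffice for most, although this remains a modest risk. Later infection on the ampicillin-only plate is harmless because each founder still counts once.

The student should therefore grow the cultures with ampicillin, stagger them, and infect each at OD600 0.15 from one titred helper stock. Assuming 8 × 10⁸ cells per ml per OD unit, each flask holds 0.15 × 8 × 10⁸ × 10 = 1.2 × 10⁹ cells and needs five times that, or 6 × 10⁹ pfu. After a gentle swirl, the flasks should spend exactly 30 minutes at 37 °C with identical slow shaking.

Each culture should then be diluted 1:100 into its own fresh medium without kanamycin, serially diluted at once, and plated. Spreading 100 µl of the overall 10⁻⁴ and 10⁻⁵ dilutions in duplicate on both plate types should bracket countable numbers. Both arms should use the same agar, with each flask treated as one replicate.

This should give a fair comparison with reasonably high confidence, probably with most cells infected in both media. The one essential precaution is to plate immediately after dilution, before outgrowth can change the fraction.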